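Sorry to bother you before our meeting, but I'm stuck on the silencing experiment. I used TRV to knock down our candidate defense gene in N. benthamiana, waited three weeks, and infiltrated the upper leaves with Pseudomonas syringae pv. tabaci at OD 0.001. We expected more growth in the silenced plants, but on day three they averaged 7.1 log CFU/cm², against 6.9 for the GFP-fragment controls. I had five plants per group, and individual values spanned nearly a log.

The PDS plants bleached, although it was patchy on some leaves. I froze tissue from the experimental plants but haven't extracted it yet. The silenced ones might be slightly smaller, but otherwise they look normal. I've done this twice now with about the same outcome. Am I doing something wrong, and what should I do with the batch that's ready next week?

You aren't obviously doing anything wrong, but the result is inconclusive, because five plants with that spread can't resolve 0.2 log. Extract the frozen tissue this week, since that best separates the possibilities.

- Silencing may be weak or patchy, as your PDS plants suggest. Run RT-qPCR with primers outside the VIGS fragment, looking for at least 70% knockdown against the GFP controls. If it's poor, try a new fragment and inoculate younger plants kept at 20 to 22°C.
- Growth may be leveling off by day three. OD 0.001 is roughly 5 × 10^5 CFU/mL, enough for this pathogen to overwhelm a modest defense difference. A lower dose and earlier sampling should reveal that.
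- The gene may be redundant or matter little against tabaci. If knockdown is good and the gentler assay shows nothing, try a type III secretion mutant or a flg22 ROS assay, which can expose basal defense defects.

Next week, infiltrate at OD 0.0001 and sample on days zero, two and three, using 10 to 12 plants per group if you have them. Choose the leaf positions that bleach best in the PDS plants, pool three or four discs per plant, and freeze uninfiltrated tissue from those same leaves so you can compare growth with knockdown. Record plant size too, and bring any qPCR results to our meeting.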